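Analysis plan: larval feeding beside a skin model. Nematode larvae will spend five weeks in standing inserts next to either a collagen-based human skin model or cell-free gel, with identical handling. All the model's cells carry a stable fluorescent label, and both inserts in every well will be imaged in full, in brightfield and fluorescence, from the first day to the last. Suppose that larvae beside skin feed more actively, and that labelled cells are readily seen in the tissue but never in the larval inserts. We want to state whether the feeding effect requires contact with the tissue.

Feeding will be summarised for each well and compared between the skin and gel conditions, with the well as the unit of replication.

The wording of the conclusion depends on whether the tissue's cells stayed apart from the larvae. When collagen-based skin models and nematode larvae share a well for weeks, the larvae can become embedded in cells and matrix despite having their own standing insert. Results differ between labs, so each setup needs its own check, and the plate layout alone would not support a claim about contact.

Here the scheduled imaging supplies that check. The label is stable and present in every cell of the model, and its visibility in the tissue shows that the microscope can detect it. The larval inserts are examined over the whole culture period, in the very wells that provide the feeding data. Finding no labelled cells there verifies separation for this experiment.

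No additional arm is therefore needed. Given those readings, we will report the increase in feeding as independent of contact with the tissue.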